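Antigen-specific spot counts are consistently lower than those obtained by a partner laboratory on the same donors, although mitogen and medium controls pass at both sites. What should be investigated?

Look first at cell handling, then at spot counting and peptides. Mitogen responses are strong enough to pass even when antigen-specific function has fallen considerably.

Counting is the quickest to exclude, so have both sites read the same existing plates. If the gap disappears, align size and intensity thresholds. Confirm that background subtraction and normalisation match too.

For the cells, compare time from bleed to processing, storage, thawing, resting and viable counts. Delays beyond about eight hours increase granulocyte contamination, which suppresses responses, while overestimating live cells leaves wells underfilled. Agree on one procedure, recount after any rest, and plate at the same density, since responses can fall disproportionately in sparse wells.

For peptides, compare lot, solubility, freeze-thaw history and concentration, particularly whether the stated dose is per peptide or for the whole pool. About 1 to 2 µg/ml per peptide is usual. Then check serum lot, antibodies, incubation time and substrate development.

The most useful experiment is to exchange frozen aliquots from three to five donors with low to moderate responses. At each site, test cells prepared by both laboratories with both reagent sets. A deficit that follows the cells implicates processing or freezing, and one that follows the reagents can be traced by swapping them individually. If it stays with your site, have one operator work alongside the other, watching thawing, counting and washing.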